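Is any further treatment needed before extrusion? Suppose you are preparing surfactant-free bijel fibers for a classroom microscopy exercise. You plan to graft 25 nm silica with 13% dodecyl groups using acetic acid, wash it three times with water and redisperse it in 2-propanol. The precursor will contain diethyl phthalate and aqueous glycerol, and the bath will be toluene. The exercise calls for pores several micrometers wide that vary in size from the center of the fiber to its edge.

Go straight from the third wash into 2-propanol, as planned. Silica grafted with acetic acid is still near pH 3 at that point, and at 13% grafting it produces coarse, graded pores reaching about 10 µm. This is a fault when sub-micrometer pores are required, and the fix then is to raise the aqueous dispersion to pH 8 with NaOH before the transfer. Your exercise calls for large pores that vary across the fiber, and that treatment would shrink them roughly tenfold. Leave out the base and extrude with the as-washed particles.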